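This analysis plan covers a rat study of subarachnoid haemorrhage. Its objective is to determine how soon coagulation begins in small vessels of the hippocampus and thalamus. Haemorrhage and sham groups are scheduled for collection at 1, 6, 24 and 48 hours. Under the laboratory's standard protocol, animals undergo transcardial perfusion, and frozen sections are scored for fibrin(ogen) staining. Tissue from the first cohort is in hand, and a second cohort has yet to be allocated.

The primary endpoint will come from unperfused brains. Flushing is expected to remove mobile and weakly adherent coagula, which would delay apparent onset in a way that perfused shams cannot reveal. Both regions lie too deep for thinned-skull imaging.

At every time point, second-cohort rats will be decapitated under deep anaesthesia, without heparin. Brains will be promptly removed, halved, held in cold 4% paraformaldehyde for about 24 hours and cryoprotected. Because this approach is reasoned but unvalidated, a pilot will check background and fixation depth in the larger rat brain.

Residual plasma stains for fibrinogen, so only discrete intravascular aggregates with fibrin-specific or platelet labelling will count. Thresholds will derive from unperfused shams matched for fixation delay, to account for clotting after death.

Each preparation will be compared with its own shams, using one value per rat per region. Earliest coagula and earliest perfusion-resistant deposits will be reported separately. An early excess confined to unperfused tissue will be read as suggesting washout. A positive one-hour result will prompt earlier sampling.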